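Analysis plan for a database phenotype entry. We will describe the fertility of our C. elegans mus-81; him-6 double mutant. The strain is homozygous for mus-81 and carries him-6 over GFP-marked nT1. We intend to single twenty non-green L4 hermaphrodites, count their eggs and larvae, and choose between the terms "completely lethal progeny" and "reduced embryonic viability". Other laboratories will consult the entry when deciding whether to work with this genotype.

The term cannot be chosen from these broods alone. Homozygotes of this genotype leave no viable progeny when taken from nT1 stocks, yet hatch about 15–20% of their eggs and can be propagated when taken from hT2 stocks. Additional mothers from our strain would only repeat the zero.

We will therefore derive the genotype a second time. After outcrossing each mutation at least four times, we will build mus-81/hT2; him-6 with GFP-marked hT2. We will single non-green daughters of green mothers and score about ten whole broods alongside the nT1-derived animals. Only first-generation homozygotes will contribute to the hatching figure, since viability fluctuates afterwards. We will confirm survival by growing the descendants for several generations and repeating with a second him-6 allele.

Each figure will be entered with its parental stock and balancer. Until the rebuild is scored, a zero will read "no viable progeny from homozygotes of the nT1-balanced stock". Complete lethality requires a zero by both routes. If the rebuilt line breeds, we will enter "reduced embryonic viability".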